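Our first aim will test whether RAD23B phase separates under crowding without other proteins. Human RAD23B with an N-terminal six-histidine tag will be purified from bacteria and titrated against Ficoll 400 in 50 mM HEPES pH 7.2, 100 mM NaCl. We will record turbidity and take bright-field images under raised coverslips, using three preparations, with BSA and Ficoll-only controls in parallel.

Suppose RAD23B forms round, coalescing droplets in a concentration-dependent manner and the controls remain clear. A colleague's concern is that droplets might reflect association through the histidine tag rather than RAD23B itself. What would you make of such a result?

The Ficoll-only control shows that the crowder does not form droplets itself, and BSA shows that these conditions do not condense just any protein. Neither carries a histidine tag or has passed through the same purification, so those two differences do not cancel and need weighing separately.

For the tag to explain the result, six residues would have to supply the main attraction between proteins of about 400 residues. Histidine side chains have a pKa near 6 to 6.5, so at pH 7.2 the tag carries roughly one positive charge or less, screened by 100 mM NaCl. RAD23B itself has a ubiquitin-like domain that binds its two ubiquitin-associated domains, joined by long flexible regions. That architecture offers a much likelier source of the multiple weak contacts needed for a liquid phase. The tag could shift the threshold concentration, but is unlikely to create the behaviour.

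Nickel carried over from purification could bridge tags, and could recur in all three preparations. Extensive bridging would require metal at an appreciable fraction of the protein concentration, however, which is unlikely after ordinary buffer exchange into a solution with no added divalent metal. Persistence in about 1 mM EDTA would check this cheaply.

Round, coalescing, concentration-dependent droplets with clear controls would therefore support the conclusion that RAD23B undergoes liquid phase separation under crowding without partner proteins. The threshold should be reported for the tagged construct in this buffer. An untagged preparation would answer the colleague directly and would most likely form droplets too.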